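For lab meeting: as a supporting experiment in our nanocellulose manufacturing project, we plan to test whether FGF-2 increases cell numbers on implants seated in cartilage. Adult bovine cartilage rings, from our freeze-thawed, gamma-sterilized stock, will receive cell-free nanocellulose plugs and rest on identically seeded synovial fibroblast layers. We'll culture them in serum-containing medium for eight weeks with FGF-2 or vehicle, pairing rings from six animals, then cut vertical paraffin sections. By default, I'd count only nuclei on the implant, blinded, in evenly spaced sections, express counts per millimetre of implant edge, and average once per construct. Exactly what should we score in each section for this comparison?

The quantity to be compared is the number of cells on the implant, so the first consideration is what else could contribute a nucleus. Living cartilage could supply migrating chondrocytes, but these rings have been freeze-thawed and gamma-sterilized. Dead chondrocytes may retain stainable nuclei, but these sit in cartilage lacunae, outside the counted region. The plugs start cell-free, so cells on them derive from the fibroblast layers, which are seeded identically.

FGF-2 could raise the count through proliferation, migration or survival, including by expanding the underlying layer. Distinguishing these would matter for a mechanistic claim, but each is a legitimate route to more cells on the implant. Proliferation and lineage markers are therefore unnecessary for this supporting experiment.

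Sampling comes next. Cells arriving from below will probably be unevenly distributed, but vertical sections include the full height of the plug, and even spacing samples across its width. Dividing by edge length allows for differing profile sizes and suits a material whose fine network generally keeps cells near its surface. Paraffin shrinkage should be similar in both arms. A change in nuclear size could modestly alter how often nuclei are sectioned, which limits absolute cell estimates but is unlikely to create a substantial difference. Finally, averaging once per construct avoids treating sections as replicates, while pairing accounts for variation among animals.

None of these risks warrants changing the default. In each evenly spaced section, a blinded observer should count only nuclei on the implant and divide by the millimetres of implant edge examined. Those values are averaged once per construct, and FGF-2 is compared with vehicle across the six animal pairs.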